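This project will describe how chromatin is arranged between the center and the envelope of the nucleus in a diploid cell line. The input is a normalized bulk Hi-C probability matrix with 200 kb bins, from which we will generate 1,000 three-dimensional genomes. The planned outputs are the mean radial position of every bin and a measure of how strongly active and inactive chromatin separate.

Most analysts would begin by filtering out interchromosomal contacts rarer than roughly 1%. We will keep them down to about 0.002, or two structures per thousand, because these individually scarce contacts together determine chromosome placement. Even stopping at 0.008 would skew radial positions. Using a separate interchromosomal threshold, we will add progressively rarer contacts, alternating assignment and optimization to convergence at every level, however few violations remain. Since evidence for this endpoint is limited to noise-free simulation, we will test the resulting positions against unfitted DamID or imaging.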